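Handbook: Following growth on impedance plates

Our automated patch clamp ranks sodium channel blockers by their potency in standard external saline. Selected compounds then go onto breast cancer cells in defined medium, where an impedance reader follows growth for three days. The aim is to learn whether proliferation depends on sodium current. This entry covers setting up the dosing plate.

1. Incubate each compound's dilution series in the growth medium for 15 minutes, and separately with cells for three days. Saline potency may not carry over, since even serum-free medium can reduce block within minutes.
2. Run those samples on the patch instrument beside compound-free medium, to separate drug effects from medium effects. Calculate percentage block as 100 × (1 − sample current / control current).
3. Include doses that block strongly on day three, because no fixed multiplier predicts them.
4. Mark unchanged growth as inconclusive wherever strong block is unconfirmed, because the current may have persisted.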